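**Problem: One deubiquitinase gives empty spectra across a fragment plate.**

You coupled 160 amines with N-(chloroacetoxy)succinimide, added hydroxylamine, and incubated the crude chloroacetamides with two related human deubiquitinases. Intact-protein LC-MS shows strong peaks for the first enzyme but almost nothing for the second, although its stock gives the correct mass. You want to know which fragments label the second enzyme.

Suspect the hydroxylamine quench before making more protein, since a fresh batch would meet the same additive. Carryover can erase the signal of some targets, including OTUD7B and ZRANB1, while sparing close homologues. The mechanism is uncertain, and no generally safe concentration is known.

Incubate each enzyme under full assay conditions with four separate additions: DMSO, hydroxylamine alone, quenched amine-free reaction mixture, and unquenched amine-free mixture. Compare absolute protein intensity as well as masses.

If hydroxylamine depresses the signal, repeat the screen with unquenched products, provided the unquenched blank leaves the enzyme mostly unmodified. Leftover ester adds about 76 Da per acylation, so include reagent-only wells to measure that background. If it is heavy, use less ester or purify the products.

Accept fragments whose expected single adduct exceeds labelling by the purified parent fragment at equal concentration, and reject any that label more than once. Confirm hits as purified compounds. Rank each enzyme's results separately, because percentages from quenched and unquenched plates cannot establish selectivity.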